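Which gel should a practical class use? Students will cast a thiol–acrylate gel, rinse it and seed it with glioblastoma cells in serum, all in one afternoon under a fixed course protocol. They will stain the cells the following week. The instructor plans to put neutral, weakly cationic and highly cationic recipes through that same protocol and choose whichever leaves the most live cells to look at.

Check first what the comparison is meant to show. Trouble arises when counts from merely rinsed gels are taken to mean that cells need charge. For one glioblastoma line in serum on PEG diacrylate-crosslinked gels, days of water dialysis followed by ethanol bring neutral gels up to the level of highly charged ones, for reasons that remain unknown.

Here the gels will always be cast, rinsed and seeded in one afternoon, and the instructor only wants the recipe that performs best under those conditions. Rinsed gels are exactly the right test material. Whatever causes a difference between them will be present in class too, and the performance of a dialyzed gel could not change the choice.

Prepare replicates of each recipe just as the students will. Seed them from one cell suspension, include plastic wells to confirm that the cells are healthy, and count live and dead cells at a week. Describe the ranking as applying to gels made by the course protocol, and adopt the recipe with the highest live count.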